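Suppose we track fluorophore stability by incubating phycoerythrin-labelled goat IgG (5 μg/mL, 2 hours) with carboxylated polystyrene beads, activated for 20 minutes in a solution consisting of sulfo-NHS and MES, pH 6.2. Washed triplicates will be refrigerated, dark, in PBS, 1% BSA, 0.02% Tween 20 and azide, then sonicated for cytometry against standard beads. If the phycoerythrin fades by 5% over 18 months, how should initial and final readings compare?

Let's follow the antibody onto the bead. Sulfo-NHS forms an active ester only after a carbodiimide such as EDC has activated the carboxyl group. Our solution contains just sulfo-NHS and MES, so no covalent coupling occurs. Most conjugate probably leaves in the washes, while some adsorbs to the polystyrene and may give a convincing initial signal.

We then store that adsorbed layer for 18 months with Tween and a vast excess of BSA, both of which compete for the surface. Released conjugate is unlikely to rebind, and sonication may remove more. It remains fluorescent in the liquid, but the cytometer counts only what stays on beads. Losing just 5% would double the apparent fading, and considerably greater loss is plausible. Protein breakdown should matter less in the cold with azide, and standard beads correct only for instrument drift.

So we should expect the final reading to fall well below 95% of the initial one, mainly through desorption, by an amount we cannot predict. We should add fresh EDC during activation, wash, couple, and remove loosely bound conjugate before taking the baseline. Checking supernatant fluorescence during storage will reveal residual shedding. Only with stable attachment should we expect about 95%.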